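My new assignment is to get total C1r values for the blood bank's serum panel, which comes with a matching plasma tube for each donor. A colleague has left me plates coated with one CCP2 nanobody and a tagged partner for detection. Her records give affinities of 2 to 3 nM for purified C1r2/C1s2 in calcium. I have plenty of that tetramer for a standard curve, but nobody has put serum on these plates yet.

Before anything else, I'll put 5 mM EDTA in the diluent. That means 1 mL of 0.5 M stock per 100 mL of PBS with 0.05% Tween-20 and 0.5% BSA, and no calcium. The donors' C1r is almost entirely packed into C1, where my nanobodies probably can't get at it, and stripping away calcium makes that complex fall apart.

It's tempting to copy her binding buffer, but she measured each nanobody separately, on material lacking C1q. I could also calculate my way into believing that C1 separates on dilution. Yet a sandwich like this can miss abundant C1r at 1:100 even when the buffer supplies no calcium.

So I'll mix 10 µL of serum with 990 µL of EDTA diluent. A donor with 50 µg/mL will then be at 500 ng/mL, and I'll carry on down in the same diluent to land on the curve. The tetramer goes into it as well, with each microgram counted as 0.52 µg of C1r. Loaded plates get two hours at 37 °C, then washing and the detection nanobody. I don't know that pretreatment is needed, so I'll load one aliquot straight away and hold another in EDTA for an hour at 4 °C.

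I should be cautious, because the masking is an inference from one nanobody pair, and getting a signal doesn't mean I've recovered everything. I'll order purified C1r and run it beside serum, both with and without chelator, looking for an improvement unique to serum. Then I'll try more EDTA to make sure the response has leveled off. If the plasma tubes are EDTA tubes, they should match the treated sera. I also want C1r-depleted serum and purified C1s down at background, in case the binders recognize C1s.

Finally, my back-calculated concentrations must hold steady along each dilution series. A well-recovered spike won't persuade me by itself, because I could be seeing what I added and still missing the donor's protein.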